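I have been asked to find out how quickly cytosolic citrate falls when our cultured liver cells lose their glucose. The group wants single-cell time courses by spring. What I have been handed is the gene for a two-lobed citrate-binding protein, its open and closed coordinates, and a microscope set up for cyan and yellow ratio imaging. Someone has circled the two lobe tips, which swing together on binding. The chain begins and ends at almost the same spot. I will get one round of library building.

Every time course depends on getting a responsive sensor, so the attachment sites are my main decision. The circled tips tempt me, but inserting two whole fluorescent proteins could stop the scaffold folding or shutting. The ends need not separate to be useful, because FRET also senses rotation. That mechanism is plausible and the comparative evidence is slim, but terminal fusion is my better bet.

I will leave the binder intact and put five donors against five acceptors on its ends, covering native and circularly permuted forms. I cannot guess the best angles, so I will build all 25. A hit must show reproducible, opposing changes in the two emission peaks when I add citrate, in either direction. Then I will vary each linker over three, five and seven residues and confirm reversible FRET by donor lifetime. Exposed loops away from the pocket are my fallback.

Before reporting any rate, I need titrations with citrate, isocitrate and mixtures, plus a calibration in the cytosol. Otherwise I could be timing the wrong metabolite.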